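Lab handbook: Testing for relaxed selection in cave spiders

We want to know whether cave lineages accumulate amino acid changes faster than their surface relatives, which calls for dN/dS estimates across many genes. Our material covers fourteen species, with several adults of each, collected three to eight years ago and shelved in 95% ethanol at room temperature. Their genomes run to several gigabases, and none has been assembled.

Collections like ours arise when spiders are dropped into strong ethanol in the field. Dehydration probably slows RNA decay, and assembly needs only overlapping fragments, so try transcriptomes from these vials first. Shotgun DNA would be mostly noncoding, capture returns only baited loci, and revisiting caves takes seasons.

1. Pilot a few specimens, including the oldest, because the failure rate is unknown. Reserve vouchers, since extraction consumes the animal.
2. Blot one whole spider per species dry and powder it over liquid nitrogen so that it lyses thoroughly.
3. Extract with 900 µl of TRIzol, adding 8 µl of glycogen to carry scarce RNA. Scale up for large animals.
4. Choose extracts by their full Bioanalyzer Pico traces, because a natural break in many arthropods' 28S rRNA distorts integrity scores.
5. Synthesize and amplify cDNA with a low-input protocol to obtain enough for Nextera XT libraries.
6. Select 500–700 bp fragments by two-sided bead cleanup and sequence 250 bp paired ends to aid assembly.
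7. Assemble with Trinity or rnaSPAdes, remove redundancy with CD-HIT at 90% identity, and predict coding regions from the longest transcripts.
8. Remove prey and microbial transcripts, since the gut was included. Check 3′ bias and count complete and fragmented BUSCOs separately, because partial genes supply fewer codons. Subsample reads to see whether more depth would help.
9. Assign orthologs with HaMStR against arachnid OrthoDB groups at an E-value below 1e-20. Compare with OMA groups, since paralogs distort rates.
10. Build the tree from alignments of at least 200 amino acids with at most 50% missing data, then compare cave and surface dN/dS using codon alignments.

Subject to the pilot, expect a few thousand shared single-copy genes and BUSCO recovery approaching 90%, possibly counting fragments. Turn to DNA or fresh animals for species that repeatedly fail.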